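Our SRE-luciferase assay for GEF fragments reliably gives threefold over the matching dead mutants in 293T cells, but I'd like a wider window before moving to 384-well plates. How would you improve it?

I'd start by lowering the background, since serum and excess DNA both drive SRE reporters in 293T cells.

1. Switch to SRE.L or SRF-RE if you're using a standard SRE. These lack the TCF site, removing much of the ERK input while retaining the Rho/MRTF response.
2. Change to 0.5% serum about five hours after transfection and read 18 to 24 hours later. Compare serum-free medium too.
3. Titrate GEF DNA from 1 to 30 ng per 96-well, with 25 ng reporter, 2 ng TK-Renilla and empty vector to 100 ng. Choose the best active/dead ratio, checking that raw Renilla stays steady.
4. Include empty vector, RhoA Q63L and C3 transferase. If C3 lowers the baseline, endogenous Rho is contributing. Dead DH fragments may also raise background by freeing endogenous GEFs from inhibition by myosin II. The evidence for that is mixed, so check whether your dead mutants exceed vector, and use less DNA if they do. If only Q63L gives a large response, try different DH-PH boundaries or a CAAX tag.

If background persists, try destabilised luciferase with inducible GEF expression, reading six to eight hours after induction.

For 384-well plates, transfect in bulk, dispense about 8,000 cells in 30 µl low-serum medium into white plates, and use a no-wash reagent, since 293T cells detach easily. Run half a plate each of active and dead first. Threefold with 8% CVs gives a Z′ just above 0.5, so you may already have enough.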